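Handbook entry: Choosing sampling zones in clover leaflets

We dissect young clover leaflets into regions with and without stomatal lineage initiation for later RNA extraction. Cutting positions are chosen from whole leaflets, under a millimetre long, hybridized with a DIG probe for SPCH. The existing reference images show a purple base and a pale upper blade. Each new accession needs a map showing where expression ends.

Set cutting positions from amplified fluorescence. A pale blade can contain scattered SPCH cells that colour development misses, so cutting at the purple edge may put expressing cells into the supposedly negative fraction.

1. Hybridize fresh reference leaflets and wash stringently. Include sense probes to reveal background.
2. Treat with hydrogen peroxide and block, to suppress native peroxidase and nonspecific binding.
3. Add mouse anti-DIG, wash, add peroxidase-conjugated anti-mouse, and wash again. Develop with Alexa Fluor 488 tyramide to bring out isolated cells, keeping sense samples blank.
4. Soak for two days in ClearSee with 1% Calcofluor White so that signal can be assigned to cells.
5. Image the full length by confocal microscopy, because the cells that determine the boundary may lie far from the base.
6. Express each positive epidermal cell's position as a fraction of leaflet length, to transfer the map to leaflets of similar size. If positives reach the tip, designate no negative zone.

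The supporting evidence is sparse and from other plants. Check each accession against its colour images.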